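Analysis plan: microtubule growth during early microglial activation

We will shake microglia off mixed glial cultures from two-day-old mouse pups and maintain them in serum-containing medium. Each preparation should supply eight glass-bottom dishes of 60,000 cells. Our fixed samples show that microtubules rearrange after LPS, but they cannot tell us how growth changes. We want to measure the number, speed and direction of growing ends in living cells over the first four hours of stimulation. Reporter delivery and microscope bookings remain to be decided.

We will transduce with single-stranded AAV-DJ and image two days later. This catalogue capsid expresses in such cultures within one to two days. The customary five-to-seven-day wait would overrun our four-day culture window, and mRNA, self-complementary packaging or a microglia-evolved capsid should be unnecessary.

The vector will carry a CBh promoter driving a plus-tip-binding peptide fused to eGFP. Cells will be plated on collagen IV-coated glass in DMEM with 10% FBS and 10 ng/mL CSF-1. The next day they will receive 5 × 10^4 vector genomes per cell. Volume equals cell number times MOI divided by titer, giving 3 µL per dish at 10^12 genomes/mL. We expect faint, even fluorescence, which suits tracking, and will not increase the dose for brightness.

Because support comes from one laboratory and results elsewhere are mixed, each lot will first be piloted at 1, 3 and 9 µL of such a stock. We will count fluorescent cells and adopt the lowest dose giving discrete comets trackable in five-minute movies. If none does, we will consider mRNA or a specialized capsid.

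Baseline activation will be assessed by qPCR for Nos2, Ptgs2 and Il1b in untreated and virus-only cells, with LPS as the positive control. We expect no detectable induction by virus, although this panel cannot exclude subtler effects such as interferon responses.

On imaging day, we will record five-minute movies before adding 5 µg/mL LPS and one and four hours afterward, alongside vehicle controls. Responsive cells should show more outward growth within about an hour, with track numbers peaking near four hours. Track count, speed and direction will be summarized per cell, with independent preparations as replicates. Our conclusions will not extend to intact tissue or to adult, human or serum-free cultures.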